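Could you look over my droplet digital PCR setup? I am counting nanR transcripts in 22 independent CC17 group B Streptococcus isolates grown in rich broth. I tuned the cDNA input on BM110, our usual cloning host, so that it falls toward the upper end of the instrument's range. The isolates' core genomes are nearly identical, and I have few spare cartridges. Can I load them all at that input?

Transcript counts for nanR depend on upstream methylation, which a shared core genome does not guarantee. Roughly 91% of CC17 isolates have SagCOH1II, a restriction-modification system that obstructs transformation and boosts nanR transcription. BM110 is convenient because it lacks that system, and its nanR is as low as a deletion mutant's. About 20 of your 22 samples should therefore run higher and could saturate the droplets.

Before using any cartridges, search all assemblies, including BM110's, for intact system genes and the recognition motif upstream of nanR. Digest genomic DNA with an enzyme that this methylation blocks, expecting carriers to resist cutting.

Next, titrate cDNA from one carrier and BM110. Calculate mean copies per droplet as −ln(fraction of negative droplets), correct for dilution, and take the ratio F. Dilute carriers about F-fold further than BM110.

Keep both controls in every run and compare housekeeping-normalized counts by carriage, counting each isolate once. Evidence from natural CC17 noncarriers is sparse, so check that yours resemble BM110, and investigate other causes if they do not.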